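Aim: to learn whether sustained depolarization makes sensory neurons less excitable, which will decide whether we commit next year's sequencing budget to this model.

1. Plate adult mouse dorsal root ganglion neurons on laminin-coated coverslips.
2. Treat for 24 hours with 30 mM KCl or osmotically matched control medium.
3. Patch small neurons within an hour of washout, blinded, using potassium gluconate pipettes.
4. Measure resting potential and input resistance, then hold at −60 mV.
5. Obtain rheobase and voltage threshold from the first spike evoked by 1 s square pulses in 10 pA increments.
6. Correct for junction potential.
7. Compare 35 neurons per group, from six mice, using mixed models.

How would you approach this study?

My first question is whether the treatment will do its job. Potassium at 30 mM should bring these cells to roughly −40 mV, and the control covers osmolarity. The direct depolarization disappears quickly on washout, while adaptation built over a day will plausibly last the hour. Holding at −60 mV inactivates some sodium channels, but it is near the natural resting potential and puts both groups on the same footing. Resting potential is measured beforehand, so a change there won't be lost.

I am less comfortable with letting the first spike stand for excitability. That works best in regularly firing neurons whose whole input-output curve shifts along with rheobase. Small dorsal root ganglion neurons are a mixture of cells that fire once and cells that fire trains, and starting a spike is partly separable from sustaining a train. Fast channels such as Nav1.7 help set the initial threshold, whereas continued firing depends heavily on Nav1.8 availability and slow potassium currents.

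A treated neuron could therefore drop from ten spikes to one during a strong stimulus while keeping much the same rheobase and voltage threshold. An abrupt square pulse can also trigger that first spike before accommodation develops, concealing a weaker response to slow depolarization. Input resistance near rest would not reliably reveal either change. A raised rheobase would be informative, but an unchanged one could lead me to abandon a model that works.

I would run the study with one change: continue the 1 s steps beyond rheobase, to roughly three or four times its value, and make repetitive firing a planned outcome, comparing spike counts at matched currents and the proportion of cells firing more than once. I can't predict which measure will move, but I am fairly confident that first-spike measurements alone carry too much risk of a false negative to decide the sequencing budget.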